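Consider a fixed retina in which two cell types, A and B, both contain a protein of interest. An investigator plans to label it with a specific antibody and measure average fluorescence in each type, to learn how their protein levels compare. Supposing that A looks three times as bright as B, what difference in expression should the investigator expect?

That reading alone fixes neither the size nor the direction of the difference. After background subtraction, a cell's intensity is I = kP + L, where P is protein level, k is signal per unit protein, and L is any remaining light from other sources. Hence:

R = (k_A × P_A + L_A) / (k_B × P_B + L_B).

Reading R as P_A/P_B assumes that k is equal across types and L is negligible. Specific labeling guarantees neither. Indeed, in parvalbumin reporter mouse retina, two parvalbumin stains label the same ganglion cells, yet the large ones can be dim in one and bright in the other.

The equation suggests the test. Hold P constant by measuring the same independently outlined cells, and change the stain by adding a second, independent antibody. Minimize L with reporter-free tissue and well-separated fluorophores, and image below saturation. Exchange the fluorophores in another piece, so that any discrepancy can be traced toward reagents or detection.

If both stains give about three in both arrangements, conclude that the evidence supports higher expression in A. Without confirmation, report threefold labeling intensity with the named antibody and detection setup.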